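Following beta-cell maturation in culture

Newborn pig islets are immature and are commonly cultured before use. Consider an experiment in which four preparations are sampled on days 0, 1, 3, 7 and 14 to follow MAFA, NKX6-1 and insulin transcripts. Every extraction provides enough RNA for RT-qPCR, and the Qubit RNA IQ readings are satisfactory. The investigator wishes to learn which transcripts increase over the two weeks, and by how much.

The answer depends chiefly on whether the earliest RNA is intact. Material from days 0 and 1 typically has an RNA integrity number (RIN) in the region of 2 to 3 and is regarded as degraded until proved sound. The damage is attributed to RNase from acinar cells, few of which persist beyond day 3. A constant transcript can thus seem to accumulate.

IQ is an uncertain safeguard because it infers quality from dye binding, whereas electrophoresis displays fragment sizes. Badly damaged RNA may score well yet amplify late or fail altogether. Ribosomal fragments might retain enough structure to bind the dye for intact RNA, although this explanation is untested.

Begin by documenting acinar carryover at each collection. Before reverse transcription, determine RIN for all samples on a Bioanalyzer or TapeStation. A denaturing gel, inspected for well-defined 28S and 18S bands and absence of smear, is a substitute. Conventionally, RIN is good from 7 upward, marginal between 5 and 7, and poor below 5. The time points must be comparable as well as individually adequate.

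Next, verify the threshold by plotting unnormalized reference-gene Ct against RIN at constant RNA input. For a lag of d cycles and fractional primer efficiency E, the fold reduction in amplifiable template is (1 + E)^d. With E = 0.9, a four-cycle lag means about thirteen times less template. Reference genes may not compensate, since transcripts differ in vulnerability.

A laboratory wishing to depend on IQ must first compare it with both RIN and Ct in its own samples, including intact and severely degraded ones. The evidence against the score is narrow, and it supplies no conversion to RIN.

Finally, discard or recollect failures. Where entire early harvests fail, measure change from around day 3. Essential early samples may be assayed with short amplicons, for exploratory purposes only. Tabulate RIN and exclusions by day, and declare integrity unconfirmed wherever IQ was the sole check.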